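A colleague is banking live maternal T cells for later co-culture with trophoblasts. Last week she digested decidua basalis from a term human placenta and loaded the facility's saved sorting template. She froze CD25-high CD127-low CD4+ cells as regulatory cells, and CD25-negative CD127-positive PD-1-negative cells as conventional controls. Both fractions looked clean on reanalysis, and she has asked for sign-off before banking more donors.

These cells came from decidua, yet the template relies on CD127, which suits blood. Some Tregs in this tissue express CD127 and will have gone to waste. Her controls also lack PD-1-high FOXP3-negative cells, which are likelier to be conventional effectors than regulators. Clean reanalysis reveals neither omission. She should bank CD25-high CD26-low Tregs and, separated by a gap, unrestricted CD25-low/intermediate controls. As reports are inconsistent, she should first confirm on several donors that the new Treg gate recovers more FOXP3-positive Helios-positive cells while remaining adequately pure.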